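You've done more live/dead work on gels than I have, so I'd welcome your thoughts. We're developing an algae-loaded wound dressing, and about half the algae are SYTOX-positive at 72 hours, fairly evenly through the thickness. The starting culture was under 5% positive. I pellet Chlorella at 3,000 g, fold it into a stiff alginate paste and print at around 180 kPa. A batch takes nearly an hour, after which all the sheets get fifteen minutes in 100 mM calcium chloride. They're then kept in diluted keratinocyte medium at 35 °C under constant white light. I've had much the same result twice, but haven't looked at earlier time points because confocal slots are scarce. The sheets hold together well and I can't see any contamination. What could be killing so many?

I'd suspect 35 °C plus constant light, especially if it's Chlorella vulgaris. Try 30 to 32 °C and a 16-hour day at about 50 µmol photons/m²/s, falling back on heat-tolerant C. sorokiniana.

Next comes the medium, so acclimate the algae and omit antimicrobials. Printing damage is less likely with such tough walls, but would call for softer paste or a wider nozzle. Your spin and calcium are routine.

Compare printed and cast pieces at 2 and 72 hours, holding them in your current conditions, cooler with a dark period, or in algal medium. Early death only in prints means shear, while later death is explained by whichever change rescues them. If algal medium does, try just five minutes in it between crosslinking and keratinocyte medium. This can prevent delayed death in strontium-crosslinked Scenedesmus prints, but may not carry over to yours, so include unsoaked pieces.

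You can skip the confocal: dissolve pieces in 55 mM citrate, wash, stain and count by ordinary fluorescence, alongside a heat-killed control.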